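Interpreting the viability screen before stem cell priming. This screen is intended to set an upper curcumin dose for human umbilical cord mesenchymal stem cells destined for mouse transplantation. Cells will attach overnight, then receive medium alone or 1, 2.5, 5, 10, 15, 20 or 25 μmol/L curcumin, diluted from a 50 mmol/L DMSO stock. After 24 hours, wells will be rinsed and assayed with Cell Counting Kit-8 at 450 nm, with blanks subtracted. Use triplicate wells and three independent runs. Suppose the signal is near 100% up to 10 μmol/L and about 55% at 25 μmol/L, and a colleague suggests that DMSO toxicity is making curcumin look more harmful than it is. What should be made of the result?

Your colleague's suggestion can be checked against the dilution. Going from 50 mmol/L to 25 μmol/L is 2,000-fold, so your top dose contains 0.05% DMSO, and the 10 μmol/L wells contain 0.02%. Mesenchymal stem cells generally tolerate 0.1% for a day, and losing nearly half the signal would usually take concentrations in the percent range. The medium-only control doesn't formally separate solvent from drug, but DMSO would have to be tens of times more potent than expected to explain this. You can add a 0.05% vehicle control to document the point, and I would expect it to read near 100%.

Curcumin also absorbs at 450 nm, but rinsing removes most of it, and any remaining colour would raise the reading, so it cannot account for the fall. The assay does measure total dehydrogenase activity, which means that 55% could reflect slower growth, reduced metabolism or detachment as well as death. That limits how you describe the effect, but any of these would be unwelcome in cells being prepared for transplantation.

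I would read this as a real, dose-dependent effect of curcumin, with 25 μmol/L reducing the viable-cell signal by about 45%. Take 10 μmol/L as your upper dose for 24-hour priming, since it is the highest concentration shown to leave the signal intact, and choose the working dose at or below it according to the priming effect you want.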